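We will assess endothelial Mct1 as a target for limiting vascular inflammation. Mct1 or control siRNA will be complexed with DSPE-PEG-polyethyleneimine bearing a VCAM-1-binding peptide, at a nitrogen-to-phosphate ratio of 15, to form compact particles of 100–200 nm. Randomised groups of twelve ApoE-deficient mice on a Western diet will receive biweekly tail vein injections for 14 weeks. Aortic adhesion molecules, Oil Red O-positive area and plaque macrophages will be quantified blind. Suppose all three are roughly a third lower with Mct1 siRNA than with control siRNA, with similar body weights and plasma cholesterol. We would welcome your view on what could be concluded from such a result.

My first thought is whether the siRNA survives in blood. Naked RNA is degraded quickly, but at N/P 15 it should be well condensed and largely protected. Degradation would also shrink the difference between groups, so it could hardly manufacture a one-third reduction. I can set that aside.

Could the carrier or peptide be responsible, perhaps by blocking VCAM-1? Both groups receive them, so that effect is matched. An off-target action of the Mct1 sequence isn't matched, though I consider it less likely than the intended silencing, and a second sequence would test it.

I'm less certain about the cell type. Plaque smooth muscle cells and some macrophages also express VCAM-1, and phagocytes take up particles regardless of targeting. They could contribute, although inflamed endothelium is directly exposed to the blood, and lower adhesion molecules with fewer macrophages fit an action there.

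I would conclude that the targeted Mct1 siRNA reduces vascular inflammation and lipid lesion area by about a third in these mice, without that being explained by weight or plasma cholesterol. This supports endothelial Mct1 as a target. I'd confirm knockdown in aortic endothelium, and check macrophages alongside, before attributing the benefit specifically to endothelial cells.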